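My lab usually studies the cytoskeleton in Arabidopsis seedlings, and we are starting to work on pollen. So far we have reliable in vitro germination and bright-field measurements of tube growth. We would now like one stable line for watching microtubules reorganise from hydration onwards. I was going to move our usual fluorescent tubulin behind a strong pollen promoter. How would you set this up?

Change the reporter to the MAP4 microtubule-binding domain, tagged at its N-terminus, and transform wild type with LAT52::mCherry-MBD. Fluorescent tubulin gives mostly haze in grains with either strong or native promoters, and EB1 fusions do no better. Make a moderately expressing line homozygous, insisting on filaments in both hydrated grains and tubes. Verify that germination, tube growth and fertility remain normal. Success has varied among labs, so check both stages against wild-type anti-β-tubulin immunostaining and discard over-bundled lines. Good growth cannot replace that check, because tubes elongate almost normally without microtubules.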